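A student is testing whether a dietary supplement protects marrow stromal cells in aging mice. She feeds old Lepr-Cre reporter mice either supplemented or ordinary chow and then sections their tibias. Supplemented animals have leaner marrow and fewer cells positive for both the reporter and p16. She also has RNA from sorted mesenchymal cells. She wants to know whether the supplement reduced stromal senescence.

**What else could explain the decline?** There may simply be fewer adipocytes, which inherit the reporter. They carry most of the lineage's p16 signal after repeated injury, although aging needs checking separately.

**Would qPCR on her RNA decide it?** No. Most mature adipocytes are lost during sorting, so the RNA and sections represent different populations.

**What should she measure?** She should co-stain p16, perilipin and LepR, resolve nuclei in z-stacks, and tally adipocytes apart from perilipin-negative, LepR-positive stroma. Protection requires at least a lower ratio of p16-positive stroma to all stroma, calculated per mouse.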